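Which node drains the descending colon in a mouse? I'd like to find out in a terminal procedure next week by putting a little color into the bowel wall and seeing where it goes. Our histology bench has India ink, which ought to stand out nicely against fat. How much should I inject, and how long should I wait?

Change the bottle first. India ink can sit in the mouse gut wall without visibly draining, as Pelikan's does. AMI black Chinese calligraphy ink stays localized yet reaches the node in seconds, including from descending colon. The support is only a visual comparison of those two inks, but use the one that works. Evans blue and Chicago blue are poor fallbacks because they stain too broad a territory. Put 10 µl of AMI just under the serosa, making a small pocket, and note the one or two nodes that are black at 1 minute.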